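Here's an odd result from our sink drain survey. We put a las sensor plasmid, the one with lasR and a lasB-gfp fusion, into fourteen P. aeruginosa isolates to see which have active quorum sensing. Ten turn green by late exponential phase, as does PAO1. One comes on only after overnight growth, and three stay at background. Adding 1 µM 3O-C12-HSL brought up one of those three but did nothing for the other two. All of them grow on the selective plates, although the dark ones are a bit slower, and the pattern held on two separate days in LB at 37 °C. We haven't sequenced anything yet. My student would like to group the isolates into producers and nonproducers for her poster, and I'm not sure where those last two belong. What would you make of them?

I'd list those two as "undetermined". They stay dark even with added signal, so you haven't shown that the sensor works in them. The possibilities, likeliest first, are:

1. They are lasR mutants, which are common. The plasmid may not rescue them, because lasR on a lac promoter can be too weakly expressed in P. aeruginosa. This varies by strain and construct, so sequence chromosomal lasR and see whether a copy with its native promoter restores the response.
2. They lack an intact plasmid. Drain isolates are often resistant, and slow growth on selection would fit. Plate the untransformed parents on the same antibiotic and run colony PCR for gfp on the transformants. If the parents grow, retransform with stronger selection or another marker.
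3. They express the reporter poorly. Try constitutive GFP on the same backbone, and change vectors if that is dark too.
4. They respond late, need more signal, or pump it out or degrade it. Try 10 µM and read through stationary phase.

The quickest way to classify them is to test cell-free, early stationary supernatants from all fourteen untransformed isolates on an E. coli las sensor, with PAO1 and plain medium as controls. Buffer the LB with 50 mM MOPS at pH 7, since alkaline cultures destroy the signal. This also catches any natural lasR mutants that your plasmid did rescue.

For now, the poster can say ten reporter-positive, one delayed, one putative nonproducer (rescued by added signal) and two undetermined.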